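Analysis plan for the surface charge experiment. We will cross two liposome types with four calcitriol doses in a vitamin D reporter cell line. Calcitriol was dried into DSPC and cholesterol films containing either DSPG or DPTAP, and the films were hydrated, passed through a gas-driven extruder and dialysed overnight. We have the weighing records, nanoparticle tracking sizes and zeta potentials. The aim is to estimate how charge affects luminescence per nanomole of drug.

Doses will come from measured calcitriol. Cholesterol-containing DSPC vesicles of either charge keep only about 2% through this process, so the weighing records would overstate exposure roughly fiftyfold. We will remake both types with unsaturated DOPC, expecting about 60% retention. Size and zeta potential barely respond to this substitution and cannot verify loading. Because these estimates come from one laboratory, we will assay every batch by reversed-phase chromatography. Percent retention will be 100 times the concentration after dialysis divided by that before extrusion, corrected for volume changes.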